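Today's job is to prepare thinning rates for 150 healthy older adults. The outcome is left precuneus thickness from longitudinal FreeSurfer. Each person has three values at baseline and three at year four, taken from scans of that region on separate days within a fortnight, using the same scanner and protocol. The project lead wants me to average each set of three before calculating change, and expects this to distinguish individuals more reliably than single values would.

Could averaging cost me any real variation here? It does when different cortical regions are combined, because each has its own true rate. Differences between people then shrink along with the noise, and reliability may hardly improve.

These three values, though, all describe the same region within a fortnight. Real thinning over that time is negligible, so they share one underlying thickness and one four-year slope. The variance of true slopes stays intact, and the usual argument for averaging holds.

I'll take the mean at each wave, subtract baseline from follow-up, divide by baseline and by the elapsed years, and multiply by 100.

If S is the true slope variance and E is the error variance of one scan, single scans four years apart give reliability S/(S + E/8). With independent errors, averaging three at each end gives S/(S + E/24). Scanning on different days makes that independence a reasonable working assumption. The lead is right, and I'll go ahead with the averages as requested.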